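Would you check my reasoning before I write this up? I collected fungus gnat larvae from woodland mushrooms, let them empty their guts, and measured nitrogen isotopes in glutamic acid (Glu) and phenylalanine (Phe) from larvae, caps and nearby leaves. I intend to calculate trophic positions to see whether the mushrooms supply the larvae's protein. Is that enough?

Yes, the ordinary calculation suits these samples. It breaks down in plants that live on fungi, where Phe climbs well above its source and hides the trophic signal. Your consumers are insects, which retain dietary Phe with little isotopic change while enriching Glu.

Apply TP = (Glu − Phe + 8.4)/7.6 + 1 throughout. Expect about 1 for leaves and 2–3 for caps. Larvae sitting roughly one level above their own mushroom, with similar Phe values, fit a fungal diet, and you can report them that way.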